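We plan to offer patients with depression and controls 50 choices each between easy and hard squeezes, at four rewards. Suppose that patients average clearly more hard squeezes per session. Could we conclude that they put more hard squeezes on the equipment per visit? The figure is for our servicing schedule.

Your average pools people who may behave quite differently, and an unresponsive fraction can obscure the rest. In trypanosome parasites, newly labelled fatty acids escape detection, probably because a large unlabelled pool dilutes them.

In effort tasks, people who always choose hard can be about three times as common among patients, suggesting eagerness at low reward while hiding others' deficit at high reward. Findings differ between labs, so anyone studying motivation should count them by group and compare with and without them.

That error requires reading the average as typical behaviour, however, and you want only the total. A squeeze counts whoever makes it. So yes, draw that conclusion, keep everyone in, and multiply each group's mean by its expected visits.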